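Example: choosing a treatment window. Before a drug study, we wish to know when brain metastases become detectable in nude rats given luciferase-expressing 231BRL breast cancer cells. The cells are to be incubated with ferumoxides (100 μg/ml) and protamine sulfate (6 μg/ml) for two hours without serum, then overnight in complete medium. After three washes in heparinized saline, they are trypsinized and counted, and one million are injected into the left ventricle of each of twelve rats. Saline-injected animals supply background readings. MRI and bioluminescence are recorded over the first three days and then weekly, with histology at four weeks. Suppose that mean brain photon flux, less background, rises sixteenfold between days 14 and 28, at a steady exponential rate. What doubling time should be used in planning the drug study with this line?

A sixteenfold rise is four doublings in 14 days, or one every 3.5 days. If that figure later proved wrong despite clean background readings, the cause would lie in something that saline-injected rats cannot reveal.

One candidate is the labelling, since every tumour-bearing rat receives iron-loaded cells, whereas the drug study may not use them. Ferumoxides with protamine is generally well tolerated, however, and any early killing or lag would mainly reduce the number of colonies or delay their appearance. It would change the height of the curve, leaving its later slope intact. To distort the doubling time, inhibition would have to persist through days 14 to 28. The iron is roughly halved at each division, so the expanding cells should by then carry little of it, and a fading inhibition would tend to produce acceleration instead of the steady rate observed. Cells that retain iron because they are not dividing contribute progressively less of the signal.

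The other candidate is a change in light detected per cell. Leakier tumour vessels could improve luciferin delivery, hypoxia could reduce output, and skull deposits could contribute to the head signal. Constant attenuation by tissue cancels in the ratio, so only a change during the interval matters. Even a twofold drift in either direction would move the estimate only to about 2.8 or 4.7 days. A steady exponential rise gives no hint of a larger distortion, and MRI and the final histology will show whether the lesions lie in the brain.

The drug study should be planned on a doubling time of about 3.5 days, equivalent to a growth rate of about 0.20 per day. This describes net growth of brain burden, measured by bioluminescence, between days 14 and 28, during which untreated signal should rise about fourfold each week.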